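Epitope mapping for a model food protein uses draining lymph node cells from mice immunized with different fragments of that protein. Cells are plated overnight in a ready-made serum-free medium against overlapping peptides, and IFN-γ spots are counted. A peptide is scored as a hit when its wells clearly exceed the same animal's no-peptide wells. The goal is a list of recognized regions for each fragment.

1. Before mapping, test each animal's cells with and without peptide in both ready-made medium and base RPMI without serum or added protein. Proprietary ingredients can stimulate one fragment's group alone, mimicking in vivo activation and hiding hits despite clean blanks elsewhere.
2. Finish within 24 hours and confirm viability and a positive control. The limited evidence for protein-free RPMI concerns short splenocyte assays, so lymph node cells need checking.
3. Map all groups in RPMI if it clears the blanks while retaining peptide responses, since that identifies the background as medium-dependent.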